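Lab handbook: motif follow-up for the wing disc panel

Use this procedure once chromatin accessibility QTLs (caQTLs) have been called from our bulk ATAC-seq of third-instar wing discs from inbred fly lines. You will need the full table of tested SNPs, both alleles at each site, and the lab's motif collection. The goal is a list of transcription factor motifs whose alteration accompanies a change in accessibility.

1. Download third-instar wing disc single-cell ATAC data. Any strain works, because it only supplies regions.
2. Build region sets by thresholding topic model probabilities, since disc cell states grade into each other. Exclude batch topics and separate out broadly open regions.
3. Analyze each set on its own. Across the whole disc, unrelated caQTLs obscure factors limited to cells such as myoblasts.
4. **Draw caQTLs and non-associated controls from the same set.** Outside controls make motifs that are merely common there look disrupted.
5. Calculate the open allele's motif score minus the closed allele's. Call magnitudes above 2 altered, and try adjacent cutoffs because scales vary.
6. Run Fisher's exact test on caQTL status against alteration. Correct over every motif and set, since each pairing is another test.
7. Sum the caQTL score differences per motif and set, because positive totals indicate opening and negative totals indicate closing.
8. Also run a covariate-matched whole-disc test. It captures broad factors and checks the benefit of splitting, for which evidence remains slim.
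9. Check hits against factor expression and binding or knockdown data, because motifs alone cannot identify proteins.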